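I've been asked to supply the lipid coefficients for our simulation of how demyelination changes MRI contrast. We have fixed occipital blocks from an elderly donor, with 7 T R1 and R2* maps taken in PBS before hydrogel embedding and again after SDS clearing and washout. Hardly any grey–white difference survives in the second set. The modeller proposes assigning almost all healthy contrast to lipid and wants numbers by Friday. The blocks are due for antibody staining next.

Those coefficients depend on what the missing contrast means, so I need to postpone the staining. Clearing can swell a block to about triple its volume, and PBS washing doesn't undo that. The remaining protein could be supplying real contrast that is now too dilute to see. If I credit the whole loss to lipid, the simulation will probably exaggerate the effect of losing it.

First I'll segment grey and white matter in both existing sessions to get their volumes. Then comes the essential addition. I'll soak the blocks in 47.5% 2,2′-thiodiethanol (TDE) until size and rates stop changing, confirm that both tissues are near their starting volumes, and rescan beside a vial of the medium. I expect some contrast to return.

For R1 and R2* separately, I'll compute C = R(white) − R(grey) and the fraction lost, 1 − C(after)/C(baseline). The modeller gets both the buffer-matched PBS figure and the volume-matched TDE figure, and should run the simulation with each.

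I can also try an unvalidated dilution check. For each tissue, I'll multiply R − R(medium) by its volume relative to baseline and recompute C, taking the PBS rates from the earlier sessions' vials or bath. On that model, tripling the volume disguises a 30% residual as 10%. If corrected PBS and TDE contrasts agree, that supports dilution. Otherwise I should suspect the solvent or the model.

Neither figure is purely lipid. TDE changes relaxation and has its own proton signal, so I'll look at the vial and the echo decays. I'll also request iron and lipid stains on adjacent tissue, since iron loss particularly affects R2* and white matter is the last to clear.

The evidence for recovery is thin and qualitative, and it doesn't separate shrinkage from solvent effects. I'll have to measure its size in our own blocks, even if that means missing Friday.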